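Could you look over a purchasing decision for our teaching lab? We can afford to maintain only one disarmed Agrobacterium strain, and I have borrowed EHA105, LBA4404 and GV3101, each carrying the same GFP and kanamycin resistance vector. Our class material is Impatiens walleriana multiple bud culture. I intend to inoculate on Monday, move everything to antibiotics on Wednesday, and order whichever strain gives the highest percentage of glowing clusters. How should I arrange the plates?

A ranking from that schedule could reject a perfectly good strain. Two days of co-culture gives essentially no GFP in these clusters, so you would probably be choosing between zeros and a stray positive. Useful expression, around a third of explants, takes six or seven days. You can wait that long if you use almost dry filter paper, which holds back overgrowth for as much as ten days.

Because support for this timing is narrow and strains may differ, make duration part of your comparison.

1. Assign each strain to co-cultures of three, five, six, seven and nine days, with four plates of ten clusters per combination.
2. Take pieces about 5 mm wide from monthly subcultured stocks aged two to seven months, and distribute them evenly among treatments.
3. Adjust every strain to OD600 0.5 in half-strength MS at pH 5.4, containing 30 g/L sucrose and 200 µM acetosyringone. Soak the pieces for 30 minutes at room temperature, then draw off the suspension.
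4. Line empty 100 mm dishes with filter paper and add only about 40 µL of inoculation medium to each. Extra moisture invites the overgrowth that would spoil your longer treatments.
5. Incubate the pieces on this paper in the dark at 24°C, looking regularly for shrivelling or bacterial slime.
6. On each assigned day, transfer straight to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.
7. At one fixed time after inoculation, calculate 100 × fluorescent explants ÷ inoculated explants. Record browning and overgrowth too, and repeat the experiment.
8. Compare the strains at the shortest duration that gives each one near-maximal expression and healthy shoots.

If your students will need whole plants, allow five to eight weeks for shoots, elongate on the same antibiotics, and root with kanamycin reduced to 35 mg/L. Verify even fluorescence and integration, and credit each explant with no more than one event.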